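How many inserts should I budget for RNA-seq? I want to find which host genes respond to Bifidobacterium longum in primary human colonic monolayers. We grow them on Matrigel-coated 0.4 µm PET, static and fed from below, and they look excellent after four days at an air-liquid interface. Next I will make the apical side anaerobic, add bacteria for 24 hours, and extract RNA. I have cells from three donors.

Change the support before counting replicates. Your sheets can look excellent in air yet mostly die or detach under anaerobic coculture, so you could be sequencing injured survivors. Use 8 µm PET with an anchored, dried collagen I film under the Matrigel. Large pores alone prevent confluence.

1. Plasma-treat the membrane for 5 minutes, apply 5% aqueous aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes, and air-dry.
2. Gel 200 µL of neutralized 1 mg/mL collagen I on it in a 12 mm mold at 37 °C for 30 minutes.
3. Unmold, dry at 40 °C for at least 5 hours, and rinse three times with water.
4. Tape it to an oxygen-impermeable insert, disinfect with 70% ethanol, dry, rinse with PBS, and coat with 1% Matrigel.

The evidence is limited, so pilot each donor through the full exposure beside standard inserts, imaging whole membranes. Budget bacteria-free controls on the new support too, since it raises baseline IL-8. Then estimate replicate numbers from the variation among intact cultures.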